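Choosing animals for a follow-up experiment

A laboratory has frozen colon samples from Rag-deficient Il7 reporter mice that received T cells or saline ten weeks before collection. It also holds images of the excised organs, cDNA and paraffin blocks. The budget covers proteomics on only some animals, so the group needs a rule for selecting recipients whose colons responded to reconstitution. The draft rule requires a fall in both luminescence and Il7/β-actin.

This rule could reject the very animals that responded. Without T cells, surplus IL-7 expands the epithelium that makes it, while apparently repressing Il7 through the IL-7 receptor. Transferred cells consume the surplus, so the epithelium shrinks and repression eases. Light sums over all producers and clearly falls. In qPCR, lost epithelium takes both Il7 and β-actin RNA with it, so the loss largely cancels and the ratio can rise modestly.

Build the selection rule as follows.

1. Confirm engraftment, and flag colitis, because leukocyte RNA dilutes Il7.
2. Define response as reduced light with shorter crypts, fewer producers per crypt and a lower Ki67-positive fraction.
3. Divide the fold change in light by the fold change in producer number, both relative to saline controls. Check that this rough per-cell estimate moves in the same direction as qPCR.
4. Keep responders whose Il7/β-actin has risen.

Results from other laboratories are mixed, so check the pattern in your stored material before committing samples to proteomics.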